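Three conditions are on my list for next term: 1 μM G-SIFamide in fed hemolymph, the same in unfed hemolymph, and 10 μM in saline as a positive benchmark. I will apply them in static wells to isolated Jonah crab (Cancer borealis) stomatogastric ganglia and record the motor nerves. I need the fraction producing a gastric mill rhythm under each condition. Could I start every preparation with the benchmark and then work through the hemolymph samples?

Starting with the benchmark would spoil what follows. All three conditions are strong exposures, and any one largely keeps the peptide from bringing on the gastric mill rhythm again. In a subsequent test with unfed hemolymph, I should expect only about a tenth of the usual success rate. I therefore need three randomized groups, with the benchmark getting ganglia of its own.

Could I wait it out? The evidence on long washes is thin, but 2–6 hours does not appear to help. Could I screen for recovery? Pyloric speeding persists anyway, dorsal gastric (DG) bursting usually does, and 1 μM in saline hardly ever evokes the full rhythm even in fresh tissue. None of those would settle it.

My procedure will be as follows.

1. I will collect fresh hemolymph from donors fed an hour earlier or unfed for at least 24 hours, and keep it chilled.
2. I will desheath the ganglion, surround it with a 300–500 μL petroleum jelly well, and allow at least 30 minutes of rest after isolation.
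3. I will record 15 minutes in saline and 15 in saline with 1 μM peptide. Every ganglion can have this control, as it leaves no detectable suppression.
4. I will run saline over the preparation for 60–90 minutes.
5. I will apply the assigned hemolymph for 15 minutes, followed by 15 with freshly added 1 μM peptide. Benchmark ganglia will instead get saline and then 10 μM in saline. Handling must match, since the wells can gain 3°C.
6. I will look for inferior cardiac bursts lasting a second or more, accompanied by pyloric interruptions and coordinated lateral gastric, anterior median and DG activity. DG may skip cycles.

Each ganglion will contribute one yes or no to its group's fraction. I will budget animals for three independent groups.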